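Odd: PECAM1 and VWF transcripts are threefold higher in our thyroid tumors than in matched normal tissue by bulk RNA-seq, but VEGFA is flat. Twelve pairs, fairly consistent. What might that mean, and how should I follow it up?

Most likely your tumors contain a larger share of endothelial cells, and flat VEGFA doesn't contradict that. Normal thyroid already expresses plenty of VEGFA, and vessels can expand through other signals or through changes in VEGF availability that transcript levels miss. The main alternatives are higher expression per endothelial cell, or sampling differences such as more capsule and large vessels in the tumor pieces.

I'd follow it up in this order.

1. Check other endothelial genes in your existing data, including CDH5, ERG, CLDN5 and ESAM. A similar rise across them supports more endothelium, while an isolated rise in PECAM1 and VWF suggests altered expression or vessel type. Check PTPRC and CD68 too, since leukocytes contribute some PECAM1.
2. Look for active angiogenesis using ESM1, APLN, ANGPT2 and DLL4, asking whether they rise more than the general endothelial genes. Then examine other drivers, such as PGF, FGF2 and VEGFC, along with CCL21 and FLT4 for a possible lymphatic contribution.
3. Review the H&Es with a pathologist and plot each pair by subtype and driver mutation, if known. Follicular-patterned tumors are often richly vascular, and thyroiditis in the normal samples can distort the comparison.
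4. Stain all twelve pairs for CD31 and ERG, which is the most decisive test. Measure vessel area and ERG-positive nuclei as a fraction of all nuclei, using the same settings throughout. That fraction is the better match to bulk RNA, because colloid occupies area while contributing almost no RNA. An ERG and Ki-67 double stain will show whether the endothelium is proliferating.

If the endothelial fraction rises roughly in step with the transcripts, you have your explanation. If it doesn't, use RNA in situ hybridization for PECAM1 and VWF, or a public thyroid single-cell dataset, to look for higher expression per cell. I'd hold off on VEGF protein assays or functional work until you've seen the slides.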